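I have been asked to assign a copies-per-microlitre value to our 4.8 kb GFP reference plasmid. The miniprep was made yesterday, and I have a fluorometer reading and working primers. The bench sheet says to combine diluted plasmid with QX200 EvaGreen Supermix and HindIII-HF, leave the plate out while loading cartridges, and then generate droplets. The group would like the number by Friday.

That sheet assumes the plasmid becomes linear on the bench. In this supermix, though, HindIII-HF may barely cut at room temperature, even if it is recommended. Supercoiled plasmid can amplify poorly, so I could get rain and too low a count. I need to see what would actually enter the droplets.

First I will confirm that HindIII cuts once, outside the amplicon. Then I will prepare two 22 µL reactions, each with 1× supermix, 5.5 U of enzyme and about 140 ng of plasmid. One gets 15 minutes on the bench, and the other gets 15 minutes at 37 °C. Both go on an agarose gel beside uncut plasmid and a digest in the enzyme's own buffer.

I want the fast supercoiled band replaced by a 4.8 kb band. I expect that to require warming. If so, I will add that incubation before droplet generation and check that blanks gain no positives. If neither condition works, I will digest separately. I will also dilute afresh, since dilute plasmid can lose measurable copies in storage.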